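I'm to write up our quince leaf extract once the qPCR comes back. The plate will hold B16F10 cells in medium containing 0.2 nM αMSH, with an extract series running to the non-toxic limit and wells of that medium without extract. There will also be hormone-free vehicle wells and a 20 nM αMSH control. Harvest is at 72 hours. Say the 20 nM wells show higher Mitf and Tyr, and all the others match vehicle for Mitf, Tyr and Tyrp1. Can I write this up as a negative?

I need to think about what would make me distrust a negative. When B16F10 cells get an extract and nothing else, these three messages can stay level even though the extract stimulates melanogenesis. A good positive control doesn't exclude that. The remedy is to supply keratinocytes, or a dose of αMSH too small to act by itself.

Our medium already carries that small dose, so the extract will have had the help I would otherwise go back and give it. The series also goes as high as the cells can bear, and the 20 nM wells would show that they can respond. I have no reason to order another plate.

That leaves the ordinary arithmetic. I'll subtract the β-actin Ct from each target Ct, then subtract the corresponding value for 0.2 nM αMSH alone to get ΔΔCt. Fold change is 2^(−ΔΔCt). If it sits near one throughout, I'll write that quince leaf extract did not raise Mitf, Tyr or Tyrp1 at 72 hours in the presence of 0.2 nM αMSH, and close the job.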